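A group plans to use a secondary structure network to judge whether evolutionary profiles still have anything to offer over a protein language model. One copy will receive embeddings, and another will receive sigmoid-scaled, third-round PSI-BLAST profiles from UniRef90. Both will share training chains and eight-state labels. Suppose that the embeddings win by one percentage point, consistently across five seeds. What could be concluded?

Model answer. One contestant is prepared with settings meant for another task, that of finding distant relatives. As a search widens, its summary increasingly describes a whole family, which probably blurs what is particular to the starting member.

Here, the third round admits proteins whose local structure can differ from the query's. The profile network may therefore be handicapped, and the group could dismiss profiles because of how they were made. The result would show only that embeddings beat this recipe.

For secondary structure, early profiles can beat later ones. Round 3 alone can trail a stack of rounds 1 and 2 by nearly two points, enough to reverse this ranking, and the sigmoid may cost a little too. Findings differ between laboratories, so the group should test this. They should save both early profiles, concatenate their raw log-odds into 40 features per residue, and add the one-hot sequence. They should then compare this input with the original on validation chains, using several seeds, and enter the better one against the embeddings.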